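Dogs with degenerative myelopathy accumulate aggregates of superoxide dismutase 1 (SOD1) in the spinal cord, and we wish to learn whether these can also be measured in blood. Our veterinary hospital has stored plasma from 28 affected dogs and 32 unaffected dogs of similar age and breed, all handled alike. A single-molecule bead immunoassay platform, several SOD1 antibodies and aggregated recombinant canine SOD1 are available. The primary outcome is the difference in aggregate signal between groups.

Antibody selection will precede the primary comparison. Healthy SOD1 is a dimer, so a sandwich built from a single monoclonal could count normal enzyme and conceal a disease difference.

We will coat beads with an antibody that binds canine SOD1 in any conformation. Two detectors will be evaluated: that same antibody, and one whose epitope is hidden until SOD1 unfolds. Both will be run with blanks on ten affected and ten unaffected dogs. For each, we will tabulate median enzymes per bead, the control-to-blank ratio and the area under the ROC curve.

The pair that discriminates while leaving unaffected dogs near the blank will be fixed and applied to the remaining animals. If neither qualifies, development will resume. Recombinant material will only verify that the reagents work, since a strong response to it says nothing about background from native dimers.

This approach is borrowed from p53 and remains a hypothesis for SOD1. We will repeat the comparison after total protein normalisation, and attribute signal to aggregates only if super-resolution imaging of pull-downs shows clusters larger than denatured monomer.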